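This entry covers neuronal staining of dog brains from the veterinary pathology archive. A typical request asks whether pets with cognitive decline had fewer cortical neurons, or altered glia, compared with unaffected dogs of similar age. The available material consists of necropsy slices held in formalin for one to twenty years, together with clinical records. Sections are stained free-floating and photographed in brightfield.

Select the NeuN antibody on its performance in equally long-fixed tissue, with Abcam ab104224 as the first candidate. This mouse monoclonal can work on human cortex after twenty years of formalin, while rabbit monoclonal ab177487 works at one year but may fail at five and beyond. Our routine antibody therefore cannot be assumed suitable, whatever its clonality. Support is limited, results differ between labs, and canine tissue needs its own check.

1. **Pilot two or more antibodies.** Use 50-μm cryosections from the earliest and latest accessions, because recent tissue alone will not expose a failure.
2. **Retrieve the antigen.** Immerse tubes of sections in 10 mM citrate, 0.05% Tween 20, pH 6.0, in a boiling bath for 20 minutes, then transfer to ice. Heat helps uncover epitopes.
3. **Prepare the sections.** Quench peroxidase to prevent false color, soak for one hour in 50% ethanol to aid penetration, and reduce background with two hours in 10% goat serum containing 1% albumin.
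4. **Add the primary.** Begin ab104224 at 1:5,000, allowing 18 hours at room temperature for diffusion into thick sections.
5. **Amplify the signal.** Incubate for one hour in 1:200 biotinylated anti-mouse IgG, or the secondary matching your primary, then for one hour in avidin-biotin complex.
6. **Standardize development.** Allow around ten minutes in glucose oxidase-nickel-DAB, judged on both pilot extremes. Use that time throughout so that intensities remain comparable.
7. **Investigate blanks.** Gray matter should show nuclear and some cytoplasmic staining. If only old cases lack it, change antibody and check for neurons with cresyl violet, since missing label need not mean missing cells.
8. **Balance groups by fixation time.** NeuN, Iba1 and cresyl violet tend to weaken while GFAP can intensify, which rules out a shared correction. Photograph with unchanged settings and regress per-dog means on fixation years for each stain. Where groups cannot be balanced, enter duration as a covariate.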